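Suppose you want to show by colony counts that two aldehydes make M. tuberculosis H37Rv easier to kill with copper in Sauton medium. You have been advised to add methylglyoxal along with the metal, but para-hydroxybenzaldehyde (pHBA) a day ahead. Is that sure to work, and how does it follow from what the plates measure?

Yes, both schedules sensitize this strain in this medium.

The plates give a ratio, R = survivors with aldehyde and copper ÷ survivors with copper alone. For a nontoxic aldehyde dose, R below 1 means sensitization. But each count reflects the culture's whole history, so R belongs to a compound and its timing together. Experience, rather than a measured head-to-head comparison, puts R above 1 for early methylglyoxal and apparently for simultaneous pHBA. One shared schedule can therefore conceal a sensitizer.

Add fresh, nontoxic methylglyoxal with copper and 1.2 mM pHBA 24 hours ahead. For other aldehydes, measure R both ways.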